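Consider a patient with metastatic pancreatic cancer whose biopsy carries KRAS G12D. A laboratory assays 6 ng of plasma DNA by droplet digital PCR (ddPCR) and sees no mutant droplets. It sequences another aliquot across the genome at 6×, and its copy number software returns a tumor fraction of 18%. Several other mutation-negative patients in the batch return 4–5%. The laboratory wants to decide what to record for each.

Let tumor fraction be f. A heterozygous mutation at a diploid locus, present in every tumor cell, has allele fraction f/2. One nanogram supplies about 300 locus copies, so Poisson sampling of m nanograms gives P(no mutants) ≈ exp(−300mf/2). Here that is exp(−162). If 18% is right, chance cannot explain the negative. However, the calculation assumes that the shedding cells carry the mutation and that the assay works. Neither is guaranteed, so ddPCR cannot bound f.

A region with tumor copy number c has relative depth near 1 + f(c − 2)/2. At f = 0.05, one extra copy adds only 2.5%, so small biases matter. In practice, ichorCNA may plateau around 5% despite 6× coverage and low-purity settings, yet often falls below 3% or to zero with tumor present.

The floor must therefore be measured. Run healthy plasma outside the reference panel and independently established low-burden patient plasma, which may score higher. If these reach 4–5%, record such values as unquantifiable. The 18% is then plausibly real and should be checked against tissue copy number, adjacent draws and clinical course.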